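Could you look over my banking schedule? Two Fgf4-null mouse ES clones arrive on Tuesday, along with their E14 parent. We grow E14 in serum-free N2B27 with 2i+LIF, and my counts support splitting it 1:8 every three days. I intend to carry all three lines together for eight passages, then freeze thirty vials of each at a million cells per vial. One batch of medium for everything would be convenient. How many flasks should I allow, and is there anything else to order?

A flask estimate based on E14 could leave you well short of thirty mutant vials. Over many passages in serum-free 2i+LIF, Fgf4-null cells can slow severely, even with MEK already inhibited. Please order fetal bovine serum and fibronectin.

Start both clones on fibronectin in 2i+LIF plus 10% serum, retaining 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. E14 can keep its present medium. Freeze a few vials early, and note on the bank record that serum must come out at least one day before experiments, since it can mask signals the cells make.

Serum may not bring the clones up to E14's pace. Divide each harvest by the number seeded to get F, and split no more thinly than 1:F. Two passages before freezing, allow enough flasks to seed at least 30 million/F² cells per clone.

This advice comes from limited practical experience, without reported growth curves, so plot cumulative doublings as you go. If a clone lags, compare sister flasks with and without serum before discarding it.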